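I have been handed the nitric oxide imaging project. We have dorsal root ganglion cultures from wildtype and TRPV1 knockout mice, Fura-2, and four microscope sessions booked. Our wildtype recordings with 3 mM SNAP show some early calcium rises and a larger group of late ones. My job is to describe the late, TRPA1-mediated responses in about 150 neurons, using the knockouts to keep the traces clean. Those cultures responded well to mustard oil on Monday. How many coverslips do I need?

Ordinarily I would budget from the wildtype late fraction, but that assumes TRPA1 works normally without TRPV1. Deletion can nearly erase those SNAP responses while mustard oil still works, leaving me perhaps twentyfold short. Evidence is thin, labs differ, and many knockout neurons still respond to lidocaine or hemin, so I will first pilot SNAP in both genotypes, recording amplitudes and counts. I will also give wildtype cells 1 µM BCTC three minutes beforehand. If blockade spares what deletion removes, and PKA/PLC sensitization restores some knockout responses, TRPV1 probably supports TRPA1. Then I should collect from blocked wildtype cells.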